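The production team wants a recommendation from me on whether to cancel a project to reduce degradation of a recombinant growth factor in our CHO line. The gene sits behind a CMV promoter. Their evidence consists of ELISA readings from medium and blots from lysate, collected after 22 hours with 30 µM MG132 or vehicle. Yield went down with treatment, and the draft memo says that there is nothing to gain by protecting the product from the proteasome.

I cannot sign that memo until I know whether the treated cells were still making the product. A constitutive promoter offers no guarantee, since prolonged, concentrated MG132 can deplete transgene mRNA and leave severalfold less protein inside and outside the cells. Any rescue from degradation could be hidden beneath that loss.

I will request RT-qPCR on matching cultures, with DNase, controls lacking reverse transcriptase, and verified reference genes, and compare 2^(−ΔΔCt) with the protein fold change. If both are down, the experiment says nothing decisive about degradation. An unrelated reporter in the same vector will help show whether the effect extends beyond our gene.

For the decision itself, I want a treatment within 1–10 µM and 2–8 hours that raises polyubiquitin without costing mRNA or viability. We will use it in a short chase, counting product in lysate, medium and pellet, and repeat with epoxomicin. Slower loss with both drugs would argue for continuing the project.

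Support for this effect is limited and may not extend to CHO cells, so my recommendation is to postpone the cancellation and measure.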